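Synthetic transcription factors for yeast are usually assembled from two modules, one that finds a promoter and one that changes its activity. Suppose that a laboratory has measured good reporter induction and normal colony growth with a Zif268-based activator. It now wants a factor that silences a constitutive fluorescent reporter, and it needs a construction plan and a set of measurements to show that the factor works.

Each transformant reflects two effects of the fusion: its action at the reporter and its action elsewhere in the genome. The second decides whether there are any cells to measure.

With equally frequent bases, a given position matches an L-base site with probability 1/4^L. Counting both strands of a genome of size G gives 2G/4^L matches, or about 90 for Zif268's nine bases in yeast. Extra activation at such sites may be tolerable, whereas silencing one essential gene can stop division. This probably explains why simply exchanging the activation domain for Tup1 or the Sin3 C-terminus can yield no pickable colonies, even with moderate expression from a centromeric plasmid.

Each additional base cuts the expected matches fourfold, which favours TetR and its 19-base operator. The same corepressors on TetR permit normal growth. This choice matters more than any later adjustment.

1. Fuse TetR, an SV40 nuclear localisation linker and Tup1, in that order. Cyc8 or Mig1 residues 123–504 also work well, but the Sin3 C-terminus represses much less.
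2. Drive the fusion from the HAC1 promoter.
3. Insert four tet operators into the target promoter, such as TEF1. Since insertions can change expression, take this modified promoter without repressor as the baseline.
4. Transform the final strain background, because tolerance can depend on genotype, and look for colonies in two or three days.
5. Examine single-cell fluorescence. Expect roughly hundredfold repression, with up to about a tenth of cells remaining brighter, possibly through plasmid loss.
6. Confirm that 50 µM tetracycline restores expression throughout the population.

The growth evidence is sparse, and the off-target binding is inferred. Longer zinc-finger arrays, other binding domains and other hosts may be fine. If you need a zinc finger, build the TetR version alongside it and compare growth before scheduling measurements. Weaker or inducible expression is an unproven remedy.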